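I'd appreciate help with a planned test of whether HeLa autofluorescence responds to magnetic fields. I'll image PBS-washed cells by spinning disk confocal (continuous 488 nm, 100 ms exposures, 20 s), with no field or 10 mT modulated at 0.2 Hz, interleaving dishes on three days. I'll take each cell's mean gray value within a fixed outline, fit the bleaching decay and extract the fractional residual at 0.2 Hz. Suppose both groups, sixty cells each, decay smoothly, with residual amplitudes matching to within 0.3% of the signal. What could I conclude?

Let's start with the number we extract. Could using the mean instead of summed intensity hide a response? Within a fixed outline, the sum is just the mean multiplied by a constant pixel count. That constant cancels in the fractional residual, so the choice changes nothing.

Next, we follow the materials. Washing removes fluorescent medium, which helps, but PBS also withdraws nutrients and can shift flavin redox state. A brief wash should leave intracellular flavins available for excitation, so this mainly defines the conditions we tested. Glass, immersion oil and camera offset add background that dilutes fractional changes. If background were half our reading, a 0.3% limit would become 0.6% of cellular fluorescence. Subtracting a cell-free region settles that, and background would have to dominate to conceal a large response.

Then we consider the field. Radical pair chemistry responds to its magnitude, so switching between zero and 10 mT gives a signal at 0.2 Hz, whereas reversing symmetrically through zero moves it to 0.4 Hz. If our drive reverses, we should extract that component too. However, our sampling resolves both frequencies, and a sizeable response at either would put ripples on decays that we find to be smooth.

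We can conclude that this 10 mT modulation produced no detectable change in whole-cell autofluorescence, to roughly 0.3% of the measured signal at 0.2 Hz, in PBS-washed HeLa cells under 488 nm light. That is a sound negative result, although smaller, highly localised or much slower responses remain possible.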